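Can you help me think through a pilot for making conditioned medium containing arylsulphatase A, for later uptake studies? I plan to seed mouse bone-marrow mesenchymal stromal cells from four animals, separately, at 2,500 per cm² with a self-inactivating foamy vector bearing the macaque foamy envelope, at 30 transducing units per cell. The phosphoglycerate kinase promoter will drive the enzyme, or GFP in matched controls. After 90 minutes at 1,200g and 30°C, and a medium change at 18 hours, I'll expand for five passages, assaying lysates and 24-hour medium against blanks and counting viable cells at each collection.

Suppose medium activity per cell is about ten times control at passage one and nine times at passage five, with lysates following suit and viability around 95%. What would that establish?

I'll start with what the vector does besides delivering the gene. Foamy envelopes can fuse cells, and spinning concentrates particles onto them. But sparse seeding limits cell contact, the spin conditions are ordinary, and the inoculum leaves at 18 hours. Substantial lasting damage would be hard to square with five passages of healthy expansion. Those passages also dilute away carried-over enzyme and unintegrated vector.

Could transduction or overexpression change the cells' identity? Phosphoglycerate kinase is a moderate promoter, self-inactivation limits effects on neighbouring genes, and a lysosomal sulphatase has no obvious route to redirecting differentiation. The GFP cells share the vector dose, spin and prolonged growth on plastic. To explain your result, an enzyme-specific identity change would have to raise endogenous activity ninefold, which is implausible. Markers and differentiation would matter for claims about the cells' potency, but your product is the medium.

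Then I consider what else puts activity into that medium. Blanks cover serum, and GFP controls cover endogenous sulphatases. Dying cells release some enzyme, but with 95% viability, and overexpressed lysosomal enzymes being readily secreted, leakage is unlikely to dominate.

I'd take this as establishing sustained overproduction and release of active arylsulphatase A through five passages, with ten versus nine times control indicating essentially maintained output. That supports collecting conditioned medium across those passages. For the uptake studies, dose by absolute activity and include mannose-6-phosphate competition to test receptor-mediated entry.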